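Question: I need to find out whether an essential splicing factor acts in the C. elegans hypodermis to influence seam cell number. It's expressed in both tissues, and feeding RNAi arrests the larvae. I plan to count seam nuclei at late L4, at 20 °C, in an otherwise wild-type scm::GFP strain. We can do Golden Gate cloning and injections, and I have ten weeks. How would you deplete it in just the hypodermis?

Best answer: You need a boundary between touching tissues in an animal that can move the silencing signal around. People often treat "can move" as "will reach the neighbour", but how far an effect extends has to be established for each source.

Assume that hypodermal RNA must flood the seam, and you'll either reject hairpins or spend much of your ten weeks on transport mutants, perhaps needlessly.

In fact, a hairpin under a dpy-7 promoter, apparently dpy-7syn1, can silence hypodermal GFP strongly while scm::GFP stays bright in an ordinary background. Why is unknown. The evidence is limited, modest seam knockdown remains possible, and other labs get spread with other drivers, so verify it in your hands.

Start in your existing background. Choose dpy-7syn1, because the unmodified promoter is weakly active in dividing seam cells. Follow it with an outron, a few hundred base pairs of exon, an intron spacer, the same fragment reversed and the p10 3′UTR. Inject with a red co-marker.

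In parallel, put a GFP version into animals with reporters in both tissues, and image at exposures chosen for each tissue on non-carriers. Should the seam fade, retest in sid-1 mutants: recovery indicates transport, and continued silencing suggests a leaky promoter. If only the hypodermis fades, go ahead and compare seam counts in carriers and non-carriers of your splicing-factor hairpin.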